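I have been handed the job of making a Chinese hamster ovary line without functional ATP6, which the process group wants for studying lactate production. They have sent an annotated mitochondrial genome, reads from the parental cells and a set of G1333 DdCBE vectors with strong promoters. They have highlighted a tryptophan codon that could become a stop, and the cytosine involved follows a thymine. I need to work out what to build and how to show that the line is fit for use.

My first question is which strand I am editing. Tryptophan to stop means the noncoding strand. The annotation puts the ATP6 coding sequence on the light strand, so my cytosine is heavy-strand.

That settles the biggest decision. My instinct would be to put G1333-C on the TALE that reads the edited strand, but that is backwards. It goes on the TALE reading the opposite strand, so light gets G1333-C and heavy gets G1333-N. Orientation biases which strand the enzyme acts on, and with it reversed I might discard a perfectly usable codon.

I will order two left and two right TALEs, with spacers of 14–20 base pairs, the target near the middle and as few other editable cytosines as possible. Each fusion starts with the mitochondrial targeting signal, followed by the TALE, its deaminase half and the uracil glycosylase inhibitor.

The rule rests on a single mouse line, and these are hamster cells. I will therefore build one reciprocal pair and sequence sorted cells from both versions on day seven. All four TALE combinations then go into the winning orientation for whole mitochondrial genome sequencing. Any off-target site over 5% heteroplasmy counts against a pair.

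I also need a figure for diffuse damage, so I will average cytosine-to-thymine frequency over non-target positions and divide by the parental average. With these promoters I expect severalfold, and the most active pair may be the worst.

If so, I turn expression down, using a hammerhead ribozyme after the stop codon and before the polyadenylation signal, a T2A join between monomers, or both. I am aiming for a ratio near one. For the joined plasmid, I should have bacteria expressing DddIA ready in case cloning fails.

Then I must check that target editing has held up. I will schedule four rounds to get near homoplasmy, with room for more.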